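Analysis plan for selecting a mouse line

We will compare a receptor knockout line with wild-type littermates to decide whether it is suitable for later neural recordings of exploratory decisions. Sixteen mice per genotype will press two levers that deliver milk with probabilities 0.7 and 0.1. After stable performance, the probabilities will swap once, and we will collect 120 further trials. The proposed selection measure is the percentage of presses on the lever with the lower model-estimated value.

These presses will arise from a history that both teaches lever values and rehearses one action. When the values cross, continued use of the rehearsed lever enters the measure regardless of cause, so a more habitual line could be selected as exploratory.

We will first estimate the genotype gap during stable pre-swap performance and late after the swap. Equivalent gaps will be reported as favouring randomness. A gap emerging only afterwards, in bouts on the original lever, will leave habit and delayed relearning open.

We will then try fitting P(original) = logistic(βΔQ + κΔH), with differences taken as original minus alternative. Q is learned value. H starts at zero and changes each trial by η(c − H), where c is 1 for the pressed lever and 0 otherwise, and η is free. Competing fits will let genotype alter κ, β or learning rate.

As neither procedure has an established record, we will apply both to synthetic cohorts differing only in habit, randomness or learning rate. Unless these are distinguished, we will report a "lower-value choice rate", list the alternative explanations and defer selecting the line.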